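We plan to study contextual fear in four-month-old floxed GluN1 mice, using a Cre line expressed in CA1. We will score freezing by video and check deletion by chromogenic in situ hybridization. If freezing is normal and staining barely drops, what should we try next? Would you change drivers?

Both measures sit several steps from receptor function, and measures that need only partial function can miss heavy losses. Campylobacter with partly defective flagella, for instance, can clump and settle normally in saline, possibly because the remaining adhesion is ample. In your mice, surviving receptors may support freezing, while stained cells probably obscure unstained ones. You could discard a driver that deletes extensively.

Keep it for now, since about half the neurons can lack NMDA currents behind results like those. Patch CA1 cells from several four-month-old mutants and floxed controls near −77 mV, without magnesium, adding 15 µM glycine and GABA blockers. Confirm spontaneous events, then apply 20 µM NBQX. Score each cell by whether slow events remain that 50 µM D-AP5 removes, and judge the driver by the fraction without them.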